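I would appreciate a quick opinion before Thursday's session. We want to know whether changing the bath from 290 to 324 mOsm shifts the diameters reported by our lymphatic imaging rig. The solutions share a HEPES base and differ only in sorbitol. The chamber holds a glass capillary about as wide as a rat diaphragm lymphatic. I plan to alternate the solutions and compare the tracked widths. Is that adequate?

Alternate your existing solutions several times, holding focus, temperature and fluid depth steady, and calculate the paired differences in width. Compare their mean and confidence interval with the smallest diameter change you need to resolve.

Sorbitol causes trouble when the readout comes from living, contracting lymphatics, because it can slow their rhythm independently of osmolarity. Your chamber contains glass, which has no rhythm to suppress. There is consequently no reason to change to mannitol, screen glucose levels or limit exposure time for this optical check. Go ahead as planned.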